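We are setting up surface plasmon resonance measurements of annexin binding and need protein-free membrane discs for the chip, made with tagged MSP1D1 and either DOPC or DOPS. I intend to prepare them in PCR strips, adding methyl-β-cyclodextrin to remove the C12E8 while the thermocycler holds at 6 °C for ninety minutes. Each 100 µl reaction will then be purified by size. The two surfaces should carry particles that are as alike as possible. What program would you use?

Program three stages: 30 °C for 5 minutes, 30 °C for another 10 minutes, and a 4 °C hold. Pause after the first stage to pipette in cyclodextrin, mole for mole with detergent, and mix straight away.

Neither lipid freezes at 6 °C, but with this fast detergent removal both give scarcer, more variable discs when chilled. Warmth during formation matters more than duration, and yield levels off in roughly ten minutes. Before loading the chip, overlay the two 280 nm traces and confirm that each has a tall, narrow peak.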